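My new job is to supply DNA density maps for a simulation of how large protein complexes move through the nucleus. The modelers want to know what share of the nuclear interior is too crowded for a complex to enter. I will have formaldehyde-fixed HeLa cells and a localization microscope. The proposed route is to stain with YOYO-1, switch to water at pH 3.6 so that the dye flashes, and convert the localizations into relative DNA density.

Their answer depends on how much room the DNA occupies, and that switch would change it. Even fixed nuclei lose about 40% of their volume within ten minutes in acidified water. Mean density would read 1/0.6, or about 1.7, times too high, and the simulation would inherit that crowding. Dividing volumes by 0.6 is an unvalidated rescue, and I couldn't assume it restores the gaps they care about.

Acidifying over hours distorts much less. I'll give permeabilized, RNase-treated cells 12 nM YOYO-1 for 45–60 minutes, wash, and seal them in PBS with 0.5 mg/ml glucose oxidase, 40 µg/ml catalase and 10% (w/v) glucose. It must be fresh, since old buffer is already acidic. Over three to five hours, a parallel sample should approach pH 3.7. I also expect denser localizations, possibly because the enzyme removes oxygen.

The model needs absolute dimensions, so I'll compare confocal volumes and EdU focus spacing in the same nuclei, in plain PBS and after acidification. I'll deliver maps from slowly acidified cells, noting that distortion below confocal resolution remains possible.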